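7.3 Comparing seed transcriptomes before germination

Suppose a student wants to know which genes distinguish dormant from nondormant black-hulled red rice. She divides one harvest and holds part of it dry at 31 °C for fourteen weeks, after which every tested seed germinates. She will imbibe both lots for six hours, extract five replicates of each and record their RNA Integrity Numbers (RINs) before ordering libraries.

She should first forecast the stored lot separately, subtracting about two from the dormant RIN. Thus 8 to 9 becomes 6 to 7. Complete germination does not guarantee intact RNA after months of warmth, and the deficit persists into early imbibition. Because this estimate has a narrow basis, she should verify it with a pilot extraction of both lots. She can then arrange a single library method accepting scores near 6, as the customary threshold of 7 could exclude her whole treatment. RIN will be confounded with dormancy, so statistically removing its influence risks removing real biology.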